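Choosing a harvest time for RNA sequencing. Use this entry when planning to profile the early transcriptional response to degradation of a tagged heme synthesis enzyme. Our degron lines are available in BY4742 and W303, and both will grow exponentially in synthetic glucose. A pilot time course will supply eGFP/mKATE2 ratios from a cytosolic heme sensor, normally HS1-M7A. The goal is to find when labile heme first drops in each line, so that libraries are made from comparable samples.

1. Confirm each line's HAP1 genotype, and match it before comparing lines. BY4742 carries the defective S288C allele, whereas W303 has functional Hap1. This difference shifts sensor occupancy and could be mistaken for a difference in depletion timing.

2. Read both M7A and HS1 in uninduced cells of every line you will use, and repeat on another day because baselines vary. This step matters most. The well-known 20-60% M7A occupancy belongs to Hap1-defective cells. With functional Hap1 it is often below 10%, so heme can fall while the trace stays flat, and you would harvest late. It sometimes reaches 40%, so genotype cannot replace the measurement.

3. Grow cells with each sensor in 500 μM succinylacetone for 14-16 hours. Blocking heme synthesis supplies the empty ratio, R_empty.

4. Treat other cells with 100 μg/ml digitonin, 1 mM ascorbate and 50 μM hemin at 30 °C for 30 minutes, then wash, to obtain R_full. Do not use untreated HS1 for this, because it need not be saturated when Hap1 works.

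5. Convert every ratio R to occupancy with (R − R_empty)/(R_full − R_empty). Leave it in that form, since concentrations depend on assumed affinity and heme oxidation state.

6. Measure total heme separately, and do not reject a line as deficient just because M7A is low. Hap1-defective S288C has fuller sensors yet about a quarter less total heme. If both sensors appear empty, review this measurement and the calibration.

7. Retain M7A where it is separated from both limits by more than replicate noise, because it then has room to fall. Where it is at its floor and HS1 is well loaded, try HS1. Its benefit is inferred from that baseline, so first verify a response to partial depletion with lower succinylacetone doses.

8. Run the pilot with the sensor that passed, since only a responsive sensor can date the decline. Harvest for sequencing at the earliest time when occupancy is reproducibly below that of the uninduced control.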